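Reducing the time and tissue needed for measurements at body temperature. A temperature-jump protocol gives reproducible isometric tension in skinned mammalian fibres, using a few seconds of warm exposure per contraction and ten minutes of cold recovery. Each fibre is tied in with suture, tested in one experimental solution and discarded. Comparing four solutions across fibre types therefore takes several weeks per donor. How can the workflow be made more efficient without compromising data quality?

Test all four solutions in each fibre, and fix the fibre ends so that it lasts. Damage at the ties often limits warm contractions, and making each fibre its own control could cut the number needed about fourfold.

With the fibre in cold rigor, treat only the tips with about 1% glutaraldehyde containing 30% glycerol and toluidine blue to show its spread. Start with 30 seconds, using gloves and ventilation, then rinse, relax and attach aluminium T-clips over the fixed regions. Activate once at 15°C to help stabilise the fibre, then relax and reset sarcomere length.

Prepared this way, with ATP regeneration, human type I and IIA fibres usually tolerate about three minutes of isometric activation at 37°C. So try one continuous warm contraction, running the four solutions in balanced order between two reference readings. Reject fibres that lose over 10% of reference force, recording exclusions by type. Type them afterwards by myosin gel, and analyse fibres nested within donors.

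Other species and faster types may not last, so pilot this on about ten fibres, using the reference solution throughout to measure rundown and comparing initial tension with sutured fibres. If force fades, keep the temperature jump, where six contractions take about an hour. Try three to five minutes of recovery too, and adopt it if force holds. Clipping the next fibre during recovery saves more time.

Any solution with irreversible effects must go last, after the closing reference, or have its own fibres. If fibres still cannot survive the series, give each two solutions in balanced pairs.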